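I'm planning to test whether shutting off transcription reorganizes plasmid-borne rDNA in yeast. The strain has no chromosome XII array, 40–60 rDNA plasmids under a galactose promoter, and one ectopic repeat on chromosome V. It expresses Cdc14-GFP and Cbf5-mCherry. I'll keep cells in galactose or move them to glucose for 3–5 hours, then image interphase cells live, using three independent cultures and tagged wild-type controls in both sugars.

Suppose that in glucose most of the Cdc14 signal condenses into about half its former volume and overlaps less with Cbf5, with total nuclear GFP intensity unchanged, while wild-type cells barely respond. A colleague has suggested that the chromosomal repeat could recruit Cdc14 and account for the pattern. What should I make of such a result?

I'll follow one of these cells through the switch. In galactose, it makes its large rRNAs from the plasmid promoters. Within minutes of meeting glucose it represses them, and over the next hour or so existing precursors are processed and cleared. Cbf5 loses the nascent RNA it works on, while Cdc14 remains tethered to rDNA through Net1. At three to five hours the cell is slowing down, but it still has ribosomes and plenty of sugar. Provided I mount it in its own medium and image promptly, it stays in the state I intended.

Could the chromosome V repeat gather the Cdc14? It may well bind some, but it is one copy against 40 to 60, or roughly 2% of the sites. To hold most of the signal, it would need to recruit tens of times more than a plasmid copy, and do so specifically in glucose. Repressing the promoter doesn't remove the plasmids' Net1 recruitment sites, and only a few divisions at most can occur, too few to clear the plasmids. The repeat might sit within or anchor a cluster, but it is a poor explanation for the bulk of the signal.

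Could the cell instead be responding to the sugar or its cell-cycle position? Wild-type cells undergo the same switch and barely change, and choosing interphase cells avoids the anaphase release of Cdc14. Unchanged nuclear GFP also argues against a smaller volume caused by protein loss.

I would read the result as good evidence that shutting off transcription compacts the Cdc14-marked, plasmid-borne rDNA compartment and separates it from the Cbf5-containing processing material. The single chromosomal repeat is very unlikely to account for that. I would go ahead as planned, describing Cdc14 as a marker of rDNA chromatin.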